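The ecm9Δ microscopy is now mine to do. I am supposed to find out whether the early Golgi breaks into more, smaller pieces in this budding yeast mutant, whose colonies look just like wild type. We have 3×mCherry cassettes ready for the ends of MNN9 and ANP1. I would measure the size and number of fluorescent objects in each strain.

Healthy colonies don't vouch for these markers. Both are hard to tag in ecm9Δ and reduced in its purified Golgi, though the evidence is just failed constructions and one purification approach. I'll tag each alongside SEC7 in mutant and wild type, trying alternatives if only the mutant's cis fusions fail. Then I'll compare total and punctate signal, since fainter objects can look smaller, and add a non-glycosyltransferase cis marker.

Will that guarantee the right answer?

No. The second protein might also depend on Golgi recycling. Agreement still strengthens the case, so I'll require it before claiming fragmentation.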